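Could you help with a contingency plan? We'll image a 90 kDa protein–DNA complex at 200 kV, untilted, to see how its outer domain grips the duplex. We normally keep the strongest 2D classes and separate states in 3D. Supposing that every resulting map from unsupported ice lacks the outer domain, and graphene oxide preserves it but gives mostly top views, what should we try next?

Both of your sorting stages reward abundance. A plentiful species builds a strong template, while an uncommon one gets assigned to the nearest match or thrown out with the debris. Complete complexes might therefore never reach your 3D job, or be mixed with partial ones when they do. Even a whole set of incomplete maps could wrongly persuade you that those movies hold no intact side views.

This is known for one small protein, so treat it as a possibility to check in your complex. Use comparable views from the two preparations to learn to recognise the outer domain. Retrieve the unsupported stack as it stood before cleaning, exclude the heavily occupied incomplete classes, and divide the remainder into more 2D classes. Vary the number and repeat while new complete views keep appearing. Choose directly from these averages, requiring secondary structure and the outer domain, however small the class. If they supply side views, refine them with the graphene oxide particles, tightening the selection if the domain fades.

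If you find none, or only more top views, collect a trial at 30–35°. Tilting weakens signal and doesn't always pay, but it can improve maps at your size.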